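An inhibitor left on throughout a virus infection can look nearly inactive, even though the same dose is strongly inhibitory when first added mid-cycle. This happens with ammonium chloride, which raises the pH of acidic compartments, during a single six-hour cycle of enterovirus D68 in H1HeLa cells infected at high multiplicity. Present from the end of adsorption, 20 mM delays growth by about an hour but leaves final titer, viral RNA and full capsids normal. First added three hours after adsorption, during exponential growth, it sharply lowers titer and reduces RNA. Normal yield under continuous treatment therefore does not show that every stage is insensitive to the drug, or that acidification is dispensable. Cells may compensate during long exposure, or sudden addition may cause a nonspecific shock that only early-treated cultures have time to recover from.

1. Vary the time of addition before drawing a negative conclusion. Replicates and extra readouts cannot reveal a dependence on timing if they all share one schedule.

2. Aim for the middle of the exponential rise. In this system the rise runs from about two to four hours, so use three hours; elsewhere, choose the time from your own single-cycle growth curve. Simply adding the drug late can miss the effect, as addition at four or five hours has no clear effect on viral RNA.

3. With another drug or system, add the same dose to parallel infected cultures either just after adsorption or midway through the rise, and leave it on until harvest. Harvest them together and compare titers, each against a drug-free control with matched medium changes. A larger drop after the later addition means that the schedule matters in your system.

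4. Report such a drop as a drug-sensitive window, since timing alone does not prove a need for low pH or identify the affected step. Ammonium chloride added mid-cycle leaves newly labeled capsids undetectable, but it also reduces viral protein synthesis, so their absence need not mean failed assembly.

Whether this reversal extends to other inhibitors, doses, viruses, cell types or multicycle infections isn't established. Continuous treatment is fine for showing drug sensitivity when it does lower yield, as ammonium chloride does with poliovirus. When it leaves yield normal, report that result as specific to the schedule, and by default include a mid-growth addition before concluding that the drug cannot lower yield.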